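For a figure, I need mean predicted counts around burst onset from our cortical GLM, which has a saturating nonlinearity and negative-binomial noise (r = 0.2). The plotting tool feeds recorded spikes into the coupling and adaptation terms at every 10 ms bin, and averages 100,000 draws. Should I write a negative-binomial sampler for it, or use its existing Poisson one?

Swapping the noise under fixed parameters can matter in a self-exciting model. If output sustains itself near saturation, chance silences can bring it down. That is probably why a freely running negative-binomial fit gives frequent, extended bursts when sampled with Poisson: it loses the zeros that end them. Rare bursts come instead from a Poisson refit.

But a simulated silence can only end a burst if it is fed back. In this tool, all the history comes from the recording. No draw affects any later rate, so both samplers receive exactly the same sequence of means, and their averages converge on the same curve. With this many draws, the difference in sampling error is immaterial, and I am not plotting the spread.

A new sampler would buy me nothing for this figure. I'll use the existing Poisson one, keep the fitted parameters, and label the curve as the mean one-step prediction.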